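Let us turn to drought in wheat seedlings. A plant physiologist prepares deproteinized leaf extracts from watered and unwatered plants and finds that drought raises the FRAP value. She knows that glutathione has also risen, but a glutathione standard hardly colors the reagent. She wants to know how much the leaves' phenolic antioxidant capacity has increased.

It may not have increased at all. A thiol can be almost invisible alone in FRAP yet, at two molecules per phenol, roughly double the signal. Some pairings approach five times the expected value. Counting an electron or two for recycling tends to underestimate this bias, and the extra color is no evidence of cooperation inside the leaf.

To isolate the phenolics, she should add mercury(II) acetate before the reagent, at about 2.5 moles per mole of thiol. If total thiol is uncertain, she varies the dose and takes the plateau where the solution is clear, because too little and too much both read high. The blank should stay unchanged, and a masked standard mixture should match its phenol within about 10%. Remember that mercury is highly toxic and needs hazardous-waste disposal.

For phenolics and thiols together, she should choose CUPRAC, where their signals add.

These magnitudes come from a handful of pure compounds. She can check them in wheat by assaying extract and glutathione apart and together at matching final concentrations.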